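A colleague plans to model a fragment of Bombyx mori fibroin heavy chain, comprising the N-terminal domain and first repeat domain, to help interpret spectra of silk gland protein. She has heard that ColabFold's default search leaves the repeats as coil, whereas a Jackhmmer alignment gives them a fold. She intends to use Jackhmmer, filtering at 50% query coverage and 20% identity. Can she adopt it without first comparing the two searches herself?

Yes, she can, because the effect is known for this fragment with these filters. MMseqs2 leaves the repeats almost unaligned, so its coil is no evidence of disorder. Jackhmmer finds hundreds of times more sequences, and AlphaFold2 then gives a consistent β-solenoid with pLDDT around 50.

She should search UniRef90, small BFD and MGnify with the repeats unmasked, merge the hits and apply her filters. She should then count the non-gap sequences at each position. If the short N-terminal domain loses its homologues, she should first try lowering the coverage threshold. Five models with eight ensemble passes and Amber relaxation are workable settings, and independent runs will show whether the topology recurs.

The part that needs testing is the fold. Hits may share only amino acid composition, so deeper coverage does not establish accuracy, and atomic details are unreliable at this confidence. Her report should give the search, depth and pLDDT for each domain and say that the fold depends on the alignment. She should go straight to Jackhmmer and take the solenoid to her spectra as a candidate.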